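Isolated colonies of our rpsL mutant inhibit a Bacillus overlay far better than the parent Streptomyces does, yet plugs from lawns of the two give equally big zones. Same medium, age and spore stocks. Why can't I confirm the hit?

My best bet is that crowding in the lawns hides the difference, so your hit may still be real. An isolated colony draws on plenty of fresh agar, whereas a lawn probably exhausts its nutrients early. Starvation may switch the parent on or cap the mutant's output. This density effect doesn't hold everywhere, so check it in your pair. Overlaid colonies can also keep producing during the assay, while plugs mostly report what has already accumulated.

The plugs may also be hiding a real difference. Zone size rises only with the logarithm of concentration, so two large zones can look alike despite a twofold gain. The third possibility is that the overlay flatters the mutant because its colonies are larger or more widely spaced, especially if fewer of its spores are viable.

To separate these, plate both strains at matched viable counts as single colonies and at about 1,000, 10,000 and 100,000 spores per 9 cm dish, in triplicate on equal agar volumes. Sample at about days three, five and seven, since rpsL mutations can shift timing. Overlay one set, recording colony diameters. From another, test plugs from similarly covered areas, then freeze and thaw equal amounts of agar, spin out the liquid and test twofold dilutions in wells against Bacillus.

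An advantage only at low density points to physiology, so confirm it at a density and age where both strains grow reproducibly but the parent's zones stay small. Lawn samples that separate on dilution mean the plugs were insensitive. If matched colonies look alike, the original was probably an artefact. Before dropping it, compare extracts by LC-MS and titres in your intended production broth.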